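When can you trust someone else's calibration? Microscopists who set laser power from the brightness of purified StayGold fluorescent proteins underexpose zebrafish embryos. In the animal, those proteins are dimmer than predicted, for reasons still unknown.

Geneticists who borrow DNA replication speeds from other bacteria can mistake one gene copy for a duplication in a slow grower. Its replication is probably slow too, leaving many chromosomes partly copied. Both groups have treated one class's numbers as universal.

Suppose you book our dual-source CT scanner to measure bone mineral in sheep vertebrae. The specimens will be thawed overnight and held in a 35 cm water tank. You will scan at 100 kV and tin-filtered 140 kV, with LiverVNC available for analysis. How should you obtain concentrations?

Your software also learned its numbers on a different subject, and will apply them regardless. Its iodine size correction is the borrowed brightness or speed, and your bone may be overcorrected, giving false mineral densities.

We cannot give you the direction with tin filtration. On another scanner, the dual-energy ratio rises with size in sequential 80/140 kV mode but falls in split-filter mode. Abdomen-sized calcium measurements there read about a fifth low in the former, and can saturate either way in the latter.

Please scan several mineral standards at 20 and 35 cm, and fit low-energy against high-energy HU. Enter the tank-sized slope, turn off the iodine correction, choose background-matched bases and calibrate concentration. After subtraction, standards should match a mineral-free blank. Residuals that climb with concentration mean your ratio is too high.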